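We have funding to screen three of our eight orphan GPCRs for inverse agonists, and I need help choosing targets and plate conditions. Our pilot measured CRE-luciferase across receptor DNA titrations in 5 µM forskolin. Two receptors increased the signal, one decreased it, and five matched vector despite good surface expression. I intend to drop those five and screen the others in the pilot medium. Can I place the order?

Settle the shortlist first, because the five flat receptors may include active targets. Simultaneous Gs and Gi signaling can sum to nothing at one forskolin level. An inverse agonist that reduced both would then be invisible too.

Establish a forskolin curve in the screening line, and retitrate all eight at zero, submaximal and high stimulation, trying 0, 5 and 50 µM. Express luminescence relative to vector with equal DNA and treatment. Flag anything that stimulates at the bottom or suppresses at the top.

Next, test for a rise above vector after pertussis toxin at submaximal forskolin, which uncovers Gs. Test for suppression in Gαs/olf knockouts alongside parental cells, which uncovers Gi. Make sure the knockouts retain a workable forskolin response, include reference constitutive Gs and Gi receptors, and verify finalists by dissociation BRET.

Rank targets by their best reproducible separation from vector, and screen each under the condition that produced it. Nobody knows how common cancellation is, so you may recover none of the five. Drop those that remain flat throughout while the references work.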